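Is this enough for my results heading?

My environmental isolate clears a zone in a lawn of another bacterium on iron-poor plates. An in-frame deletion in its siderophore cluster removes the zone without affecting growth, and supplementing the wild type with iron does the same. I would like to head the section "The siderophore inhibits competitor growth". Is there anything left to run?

Most people would complement the mutant next, but that only confirms the gene is needed. A second antimicrobial could depend on that pathway, which iron also represses.

Instead, purify the siderophore, verify it by HPLC, and test your original lawn and agar at concentrations your isolate reaches, with solvent and iron-loaded controls. Also look for media or mutants giving abundant siderophore without inhibition, which would suggest it is insufficient. Keep your heading if realistic doses reproduce the zone and activity follows the compound through purification. Until then, write "Inhibition requires a siderophore gene and low iron".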